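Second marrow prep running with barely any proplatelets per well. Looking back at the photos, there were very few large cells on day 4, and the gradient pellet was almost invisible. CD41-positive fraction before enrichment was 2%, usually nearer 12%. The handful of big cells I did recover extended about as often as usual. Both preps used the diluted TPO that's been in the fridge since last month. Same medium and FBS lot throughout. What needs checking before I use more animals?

The diluted TPO is the likeliest culprit, since it can lose activity and stick to the tube over weeks in the fridge. Few CD41-positive cells before enrichment puts the failure upstream of the gradient, and normal extension suggests your proplatelet conditions are fine.

Check these in order:

- Compare the old TPO with a fresh vial at your usual dose (typically 50 ng/mL) and a no-TPO control. Use frozen marrow or spare bones from a colleague's scheduled cull, then count large cells and CD41-positive cells per well on day 4. Rescue by fresh TPO settles it. An Mpl-expressing Ba/F3 line, if available, avoids marrow altogether.
- Recheck the dilution arithmetic, because a tenfold slip would look identical and could be repeated with the new vial.
- If fresh TPO also fails, look at starting cell yield and viability, seeding density, and any change in red cell lysis or donor mice. Verify incubator temperature and CO2, then run a colleague's working cells and medium alongside yours.

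Reconstitute the new TPO according to its datasheet, with 0.1% BSA as carrier, and freeze single-use aliquots at 10 µg/mL or more in low-binding tubes at -80°C. Keep thawed aliquots for no more than a week. Once the small test is back near 12% CD41-positive, you can resume full preps.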